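A macrophage can be rich in the channel protein CALHM6 and yet release no detectable ATP through it when calcium is removed, a treatment that opens a related channel. CALHM6 probably waits inside the cell until immune activation brings it to the surface.

Plant biologists meet something similar in isolated leaf cells kept dark. A protein bound for the chloroplast's internal membranes can halt in the surrounding fluid, probably because insertion needs a light-driven proton gradient. In both fields, manufacture is no guarantee of arrival.

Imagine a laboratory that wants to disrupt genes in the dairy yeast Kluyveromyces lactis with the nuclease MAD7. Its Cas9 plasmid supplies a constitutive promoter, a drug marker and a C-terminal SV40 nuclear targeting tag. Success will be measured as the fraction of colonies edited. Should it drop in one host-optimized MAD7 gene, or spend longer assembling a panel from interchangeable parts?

The quicker route stakes everything on an old address label carrying new freight. Transport depends on the protein and the cell as well as the label. MAD7 left outside the nucleus would be as silent as a channel kept from the surface, and the laboratory would underrate it.

For this yeast, that is only a suspicion. But in another, Komagataella phaffii, exchanging SV40 for the tag of the native Set7 protein lifts MAD7 editing from a few percent to around 60%, perhaps by improving import, or perhaps by avoiding a toxic excess in the nucleus. Host codon optimization there can eliminate editing and reduce colony numbers.

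The panel is the better investment, provided that it varies the tag. Unlike the leaf cells, which need different conditions, this case calls for different constructs. Pair SV40 and Set7 tags with several coding sequences, including human-codon ones. Hold the guide constant, count transformants, and score 40–70 per construct before choosing.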